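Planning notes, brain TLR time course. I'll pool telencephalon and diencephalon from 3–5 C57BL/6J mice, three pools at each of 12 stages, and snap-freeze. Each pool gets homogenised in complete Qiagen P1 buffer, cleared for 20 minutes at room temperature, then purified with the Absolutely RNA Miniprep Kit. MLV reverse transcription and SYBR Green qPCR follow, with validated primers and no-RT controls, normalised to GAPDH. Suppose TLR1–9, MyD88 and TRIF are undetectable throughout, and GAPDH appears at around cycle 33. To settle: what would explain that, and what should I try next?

Let's start with GAPDH. From a normal input of brain RNA, we would expect it at roughly cycle 16–20. Cycle 33 means something like ten thousand to a hundred thousand times less template, so the much scarcer TLR and adaptor transcripts would fall below detection.

Could we have lost that much during dissection? Slow handling causes some degradation, but promptly frozen brain usually gives good RNA, and short amplicons tolerate moderate damage. It would hardly erase the signal at all 12 stages.

Now we look at the homogenisation. P1 is the resuspension buffer for plasmid preparations, and when complete it contains RNase A, normally at 100 µg/ml. It has no denaturant, and its EDTA doesn't inhibit that enzyme. We are therefore digesting our RNA for 20 minutes at room temperature before the kit can protect it. The residual GAPDH could be surviving fragments or, if the no-RT controls give a similar cycle, genomic DNA.

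So the explanation is RNA destruction in P1, and the result tells us nothing about TLR expression. We should homogenise frozen tissue directly in the kit's guanidine lysis buffer with β-mercaptoethanol, or in a phenol-guanidine reagent for fatty older brains, and include DNase treatment. Existing P1 lysates can't be rescued. Before committing more pools, we should try one spare sample with RNase-free equipment, check RNA yield and integrity, and confirm that GAPDH returns to around cycle 20 or earlier, with spleen RNA as a positive control for the TLRs.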